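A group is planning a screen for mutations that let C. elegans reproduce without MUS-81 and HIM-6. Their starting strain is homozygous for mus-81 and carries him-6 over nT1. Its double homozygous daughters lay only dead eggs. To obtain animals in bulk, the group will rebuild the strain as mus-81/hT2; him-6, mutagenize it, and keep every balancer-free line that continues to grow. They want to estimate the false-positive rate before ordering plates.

Question 1. Can they assume that unsuppressed animals leave no descendants?

Answer. No. Their zero comes from nT1-derived mothers, and the parental balancer can affect apparent viability even when it is not inherited. From hT2, expect somewhat under a fifth of eggs to hatch with no mutagenesis. Many ordinary lines could therefore grow and be mistaken for suppressors.

Question 2. How should they establish the baseline?

Answer. They should pick first-generation homozygous L4s from the unmutagenized, outcrossed hT2 stock and divide hatched eggs by eggs laid. They should also carry unmutagenized lines through the entire selection and genotype the survivors. The fraction of lines that persists estimates how often unsuppressed lines will pass. A second allele helps exclude an existing suppressor.

Question 3. What should count as a hit?

Answer. A hit should reproducibly hatch well above matched hT2-derived controls of the same generation, since viability fluctuates in later generations. The balancer difference is unexplained and rests on limited direct comparison, so they need their own baseline and should not assume that hT2 is neutral.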